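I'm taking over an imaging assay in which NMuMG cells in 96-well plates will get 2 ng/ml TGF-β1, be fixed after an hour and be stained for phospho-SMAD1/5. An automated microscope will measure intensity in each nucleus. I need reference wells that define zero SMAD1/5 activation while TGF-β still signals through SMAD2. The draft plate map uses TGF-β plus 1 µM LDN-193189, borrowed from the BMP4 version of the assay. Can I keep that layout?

Each nuclear intensity comes from antibody bound to phosphorylated SMAD1/5 plus background staining, and the software will treat whatever is in my reference wells as zero. Any real signal there gets subtracted from the whole plate.

With the borrowed layout, there would be some. In NMuMG cells, 1 µM LDN-193189 shuts off the phosphorylation caused by BMP4, yet part of the phosphorylation caused by TGF-β survives it. Switching from a blot to a microscope doesn't change that biology. I'd risk scoring weakly responding cells as negative, however clean the BMP4 plates looked.

The reference wells need 0.125 µM SB-431542 on top of the 1 µM LDN-193189. That mixture takes away the detectable TGF-β-induced SMAD1/5 signal and leaves SMAD2 phosphorylation mostly intact, whereas 10 µM SB-431542 would erase both.

I'll compare mixture-treated wells with and without TGF-β at one hour to confirm that staining doesn't rise, and stain duplicates for phospho-SMAD2 to confirm that it does. I'm redrawing the plate map with the mixture as zero.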